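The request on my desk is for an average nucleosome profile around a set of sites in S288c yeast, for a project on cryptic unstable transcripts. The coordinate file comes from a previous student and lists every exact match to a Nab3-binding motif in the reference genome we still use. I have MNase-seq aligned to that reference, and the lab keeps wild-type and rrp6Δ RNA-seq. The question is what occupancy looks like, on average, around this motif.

An inherited list makes me ask how its members earned their place. With the array catalogue of cryptic unstable transcripts, membership rests on a measured response to losing Rrp6. Some entries fail a fresh test of that response, and they dominate the average's 3′ dip. For a list like that, I would retest and split before drawing conclusions.

This file is defined by exact sequence matches in the reference I'm using. Every site therefore belongs, whether or not it is transcribed or responds to Rrp6. There is no expression property to confirm. Filtering by the mutant RNA-seq would swap the question I was given for a different one, about motifs inside stabilised transcripts.

The ordinary procedure fits. I'll centre a window on each match, flip the minus-strand sites, extract normalised occupancy, and take the mean at each position. The caption will say that the curve represents all exact motif matches, since a match alone doesn't establish Nab3 binding. I'll go ahead with the whole file in one average.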